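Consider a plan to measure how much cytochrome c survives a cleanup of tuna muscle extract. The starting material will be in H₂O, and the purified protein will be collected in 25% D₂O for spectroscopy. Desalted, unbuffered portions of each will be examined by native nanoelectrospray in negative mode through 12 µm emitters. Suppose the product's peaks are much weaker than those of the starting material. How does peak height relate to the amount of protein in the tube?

A peak's area depends on the concentration, c, and on the response, k, which describes how efficiently dissolved protein becomes detected ions in that peak. Its height is roughly proportional to area divided by envelope width, w. At comparable noise, signal-to-noise therefore follows

S ∝ kc/w.

Reading a weaker peak as lost protein assumes that k and w are constant. Heavy water changes both. Partial deuteration widens the envelope, enough to roughly halve S for a small protein at 25% D₂O. Yet cytochrome c, sprayed in negative mode from unbuffered water through wide emitters, loses about tenfold at that fraction and disappears at 90%. Even a perfect cleanup would look like a failure.

The terms can be separated as follows.

1. Prepare H₂O and 25% D₂O aliquots from one protein stock, with identical concentration, buffer conditions, emitter size and settings. This makes c cancel.

2. Measure S and w for the same charge state in each, using H and D to denote the solvents.

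3. Calculate the relative response: k(D)/k(H) ≈ [S(D)/S(H)] × [w(D)/w(H)].

4. Interpret a value near one as broadening alone, and a value far below one as solvent bias. If S fell to a tenth while w doubled, the result would be 0.2, a further fivefold loss with no protein missing.

5. If the purified protein must be observed as negative ions from D₂O, change to emitters of about 1 µm and repeat the pair. These give resolved peaks from an isolated protein even near 90% D₂O, with some extra sodium adducts remaining.

The largest improvement comes from removing the solvent difference altogether. Collect a portion of the product in H₂O, and use that portion for the comparison with the starting material.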